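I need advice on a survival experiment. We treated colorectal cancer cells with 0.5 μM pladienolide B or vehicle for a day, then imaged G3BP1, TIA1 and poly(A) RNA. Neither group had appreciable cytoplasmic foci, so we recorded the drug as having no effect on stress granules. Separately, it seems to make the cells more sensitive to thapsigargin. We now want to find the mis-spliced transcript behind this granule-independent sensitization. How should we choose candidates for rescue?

Image pretreated cells under stress before you select any transcripts. Two resting cultures without foci tell you nothing about their capacity to make them. A day of pladienolide B can almost abolish that capacity, probably by depleting cytoplasmic mRNA, so "granule-independent" is unsupported and there may be no single responsible transcript.

1. Cross vehicle and drug with no stress, arsenite (0.25 mM, final 30 minutes) and thapsigargin. Score granule frequency and area after 6 and 24 hours of pretreatment. Adjust as needed, since little is known beyond a couple of cell lines.
2. Verify foci with eIF3b, eIF4B and RPS6 staining and sensitivity to cycloheximide and ISRIB. Your present markers also label lookalike puncta.
3. If assembly fails, confirm with SF3B1 knockdown. Check eIF2α phosphorylation under stress, cytoplasmic poly(A) signal, ethynyluridine incorporation and recovery after washout.
4. Transfect unrelated mRNA with and without stress, because it can both restore granules and induce them.

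Then pursue candidates that improve survival beyond that unrelated mRNA control. Granule loss alone would not prove why the cells die.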